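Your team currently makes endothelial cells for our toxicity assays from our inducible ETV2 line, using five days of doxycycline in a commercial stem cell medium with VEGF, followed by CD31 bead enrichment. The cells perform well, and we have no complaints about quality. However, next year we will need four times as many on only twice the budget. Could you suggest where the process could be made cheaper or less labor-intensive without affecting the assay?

We'd start with fewer, larger batches, frozen as assay-ready vials. You need the cost per cell to halve, and spreading labor and quality control over bigger lots in multilayer flasks should provide much of that. Bulk pricing on medium and VEGF would help too.

Next, we'd test expanding the cells for one or two passages after enrichment. Even two doublings gives four times the cells per differentiation, although we'd need to confirm that their toxicant sensitivity holds.

Medium is probably the largest consumable cost, so we'd then pilot three days of doxycycline in plain DMEM/F12 without VEGF, starting near confluence and feeding daily. This can exceed 95% purity without beads, though clones vary. We'd avoid Advanced DMEM/F12 and insulin supplements, which can lower purity. Cell numbers fall in plain medium, so we'd compare cost per usable cell after expansion. Failing that, we'd try half the VEGF and feeding every other day in the current process, one change at a time. We could drop the beads if cultures consistently meet your purity specification beforehand, and otherwise titrate them down.

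On your side, moving from 96-well to 384-well plates would use roughly a quarter to a third as many cells per well, which could cover most of the increase if your readout allows it.

Before switching, we'd compare three new lots with current cells using your reference toxicants, agreeing limits for IC50 and assay window in advance. The target looks achievable, and we'd begin with the freezing trial while keeping a reserve of current cells.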